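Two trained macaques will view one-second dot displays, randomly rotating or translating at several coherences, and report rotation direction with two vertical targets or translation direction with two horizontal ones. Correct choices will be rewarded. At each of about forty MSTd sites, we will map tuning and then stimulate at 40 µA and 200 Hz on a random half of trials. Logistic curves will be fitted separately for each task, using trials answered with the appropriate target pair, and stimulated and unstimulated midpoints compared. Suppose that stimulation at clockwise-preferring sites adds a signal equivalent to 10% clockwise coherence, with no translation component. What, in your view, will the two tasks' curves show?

I start with what the added signal does to the evidence. On rotation trials, a stimulated display should behave like an unstimulated one with 10% more clockwise coherence. The monkey should therefore be indifferent when the display really contains about 10% counterclockwise motion. On translation trials, the signal favours neither direction.

What gives me pause is that the tasks are interleaved and the fits discard answers on the wrong target pair. Stimulation could make a weak translation look like rotation, drawing choices to the clockwise target and removing those trials. Could that manufacture a translation shift? It would have to remove one translation choice preferentially, and a pure rotation signal gives no reason for that. The loss should be roughly symmetric and concentrated at low coherence. It might cost precision or slightly steepen the curve, since the surviving trials carry stronger translation evidence, but it should leave the midpoint alone. On rotation trials, selection should operate just as it would for the equivalent real coherence, preserving the shift.

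I also wonder whether rewarding correct choices would teach the monkeys to compensate. With stimulation on a random, uncued half of trials, any general counterclockwise bias would move both curves together and leave their separation intact.

So I expect the stimulated rotation curve to shift by about 10% coherence towards more clockwise choices, with its midpoint at roughly 10% counterclockwise relative to the control and little change in slope. The translation midpoints should coincide, although stimulation may produce extra clockwise answers on weak translation trials.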